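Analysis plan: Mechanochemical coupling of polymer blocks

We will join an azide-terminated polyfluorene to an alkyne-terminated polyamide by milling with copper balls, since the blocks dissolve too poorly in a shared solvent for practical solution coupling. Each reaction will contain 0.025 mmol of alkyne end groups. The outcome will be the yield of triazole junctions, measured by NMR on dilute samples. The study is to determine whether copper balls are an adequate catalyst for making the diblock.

The verdict will rest on eight-hour yields obtained with and without sodium ascorbate. A short, additive-free screen could reject the balls wrongly. With copper mesh and a bulky tetraphenylethene pair, such a screen yields around a tenth of the attainable product, whereas ascorbate brings a roughly threefold rise at three hours and a further rise of more than twofold by eight. We treat a similar response from polymer end groups and copper balls as a hypothesis to test.

After confirming the azide block's thermal and impact stability and removing residual sodium azide, we will cross two additive levels, none and 1.0 equivalent (5.0 mg), with two milling times, three and eight hours. Frequency, loading and ball pretreatment will be fixed. Junction signals will be integrated against an internal standard in fully dissolved samples, and replicate jars will provide the scatter.

Ascorbate and extended milling will each enter the protocol if their benefit clearly exceeds that scatter. We will retain the balls if any condition gives a useful yield, and move to a different copper source if both eight-hour conditions remain low.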